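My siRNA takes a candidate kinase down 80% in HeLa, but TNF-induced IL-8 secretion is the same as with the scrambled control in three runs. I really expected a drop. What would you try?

My best bet is that the remaining kinase is enough to carry the signal, especially if your TNF dose is saturating. Three matching runs make bad luck unlikely, so I'd change the conditions in this order.

1. Check the protein. If the 80% is mRNA, a stable kinase may be barely depleted. Blot at 48, 72 and 96 hours, along with a known phosphorylated substrate if you have one. If protein persists, transfect again at 48 hours or try another siRNA. Include TNF-treated wells for both siRNAs at harvest, since some stimuli can restore a silenced transcript. TNF may not, but if the kinase comes back, go to step 3.

2. Get the assay off its plateau. The usual 10 to 20 ng/mL overnight can conceal a partial defect. Try 0.1, 0.3, 1 and 10 ng/mL, collecting IL-8 mRNA at 1 to 2 hours and supernatant at 4 to 6 hours. Change the medium just before stimulation, dilute samples into the ELISA's range, and normalize to cell number.

3. Remove the residual activity. Even 20% of a kinase can be plenty. A selective inhibitor added an hour before TNF is the quickest test, ideally with a second, chemically unrelated compound. CRISPR knockout is better if inhibitors are poor or the kinase might act as a scaffold.

4. Test redundancy. If a close paralog is expressed in HeLa, deplete both separately and together, keeping total siRNA constant.

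The most informative next run combines the blot and TNF titration with RELA siRNA as a positive control. If RELA depletion doesn't lower IL-8, fix the delivery or assay first. If it does, and your kinase matters only at low doses or early times, it probably tunes the response. Spare lysates taken 5 to 30 minutes after TNF will let you check IκBα degradation and p38 phosphorylation for a subtler defect.

If a verified knockout also responds normally and the paralog test is negative, I'd accept that the kinase is dispensable for TNF-induced IL-8 in HeLa, and pursue it only in a cell type where you have independent evidence.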